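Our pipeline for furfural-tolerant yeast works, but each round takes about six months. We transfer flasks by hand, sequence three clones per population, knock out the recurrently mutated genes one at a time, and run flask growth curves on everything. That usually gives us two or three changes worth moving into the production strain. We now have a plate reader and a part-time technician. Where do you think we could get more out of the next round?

I'd gain most by replacing the serial knockouts, which miss gain-of-function alleles and may not predict behavior in your production strain.

1. Sequence whole populations at about 100-fold coverage, plus one clone each. Prioritize genes hit independently, and check copy number.
2. Use CRISPR to put the best 10 to 20 exact alleles directly into the production strain in parallel, then combine winners. Copy even start losses, stops and frameshifts exactly, since a deletion often mimics them but can have the opposite effect. Include alleles of genes you dropped after disappointing knockouts.
3. Screen in the plate reader at three furfural doses, scoring lag especially. Seal plates, since furfural evaporates, and include the parent throughout.
4. Have the technician run 12 to 24 populations in deep-well plates, raising furfural as lag shortens and freezing weekly.

Save flasks for confirming finalists' product yield in real hydrolysate. If single edits disappoint, backcross a tolerant clone and sequence pooled tolerant segregants.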